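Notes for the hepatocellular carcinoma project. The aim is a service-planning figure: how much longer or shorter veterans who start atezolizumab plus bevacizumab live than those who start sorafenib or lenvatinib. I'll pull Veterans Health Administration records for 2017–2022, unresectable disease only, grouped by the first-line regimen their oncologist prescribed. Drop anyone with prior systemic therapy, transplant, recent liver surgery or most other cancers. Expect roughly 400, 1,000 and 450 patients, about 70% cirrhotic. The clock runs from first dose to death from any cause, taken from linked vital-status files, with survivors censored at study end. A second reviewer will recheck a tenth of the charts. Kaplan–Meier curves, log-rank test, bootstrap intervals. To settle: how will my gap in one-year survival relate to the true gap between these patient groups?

The target is the survival difference between veterans who actually start each regimen, and these records sample those groups directly. Time zero is first dose in every group, and linked all-cause deaths leave little room for unequal outcome capture.

Oncologists may well favour the combination for patients with better liver function. That would matter if I were claiming that the drugs caused the gap, or predicting the effect of switching patients. For this planning figure, baseline health is part of the real difference between the groups. Even if healthier livers explained all of it, those patients would still live that much longer and need services for that time. Adjusting it away would answer a different question.

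The combination came into routine use in 2020, so its follow-up will be shorter. Kaplan–Meier handles censoring at study end, and enough patients should have started early enough to support a one-year estimate.

With one-year survival somewhere near 50%, the standard error of the difference is roughly 3 percentage points against sorafenib (400 versus 1,000) and 3.5 against lenvatinib (400 versus 450), a little more with censoring. I'll report each gap with its bootstrap interval as survival by regimen started.

My gap should be an approximately unbiased estimate of the true gap between these patient groups, within roughly 6 to 7 percentage points either way at 95% confidence.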